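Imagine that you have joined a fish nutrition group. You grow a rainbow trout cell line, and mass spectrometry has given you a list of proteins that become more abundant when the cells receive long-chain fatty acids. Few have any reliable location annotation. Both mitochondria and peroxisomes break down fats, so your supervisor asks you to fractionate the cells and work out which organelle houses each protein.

Most of you would reach for a gradient. But ask what it sorts. At equilibrium it sorts density, and in 8–18% iodixanol these two organelles can lie close together. Pelleting speed depends on diameter squared times the density difference from the medium. A particle twice as wide sediments four times as fast, which is probably why a fine series of spins can tell mitochondria from peroxisomes.

So open the cells gently in isotonic sucrose, with no detergent. Discard intact cells at 200 × g. Spin nine times, harder each time, finishing around 120,000 × g, and keep every pellet and the last supernatant. Express each protein as shares of its total, then match that pattern to markers. Every pellet will be impure, and that is fine. Expect more difficulty telling endoplasmic reticulum from peroxisomes or plasma membrane, and lysosomes from mitochondria.

Will it work in trout? Run markers in a pilot to find out, because the evidence centres on one human line and results elsewhere are mixed. Indeed, mouse liver peroxisomes separate nicely, as the denser band, when pelleting precedes heavier iodixanol.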